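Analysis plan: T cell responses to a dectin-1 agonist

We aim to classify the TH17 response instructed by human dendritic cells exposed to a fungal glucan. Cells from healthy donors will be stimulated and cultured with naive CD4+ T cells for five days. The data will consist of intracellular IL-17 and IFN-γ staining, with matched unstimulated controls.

The usual analysis averages donors at one short priming time, but every donor then shares the same bias. Dendritic cells need many hours to activate TGF-β, so T cells added early can become mostly IFN-γ co-producers.

We will instead compare 3 h with 48 h priming within donors, and add active TGF-β1 (20 ng/ml) to duplicate 3 h co-cultures. The endpoint is double-positive cells divided by all IL-17+ cells, reported beside total IL-17+ frequency. If both interventions reduce co-producers to a minority, we will attribute their early dominance to the schedule.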